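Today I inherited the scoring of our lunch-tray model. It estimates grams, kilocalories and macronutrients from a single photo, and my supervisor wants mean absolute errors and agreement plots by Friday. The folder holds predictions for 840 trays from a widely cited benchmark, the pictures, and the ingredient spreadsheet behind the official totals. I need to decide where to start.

I must audit that spreadsheet before opening any predictions. However well cited it is, a handful of enormous weights could raise the errors and stretch the agreement limits severalfold, leaving me measuring typing mistakes.

I'll search for impossible totals, reconcile ingredient sums, and compare every ingredient with its typical serving, even on normal-weight trays. After viewing suspect trays, I'll change only independently verifiable slips and rebuild their totals. Real big lunches stay, and unrecoverable records go. Friday's table will show official-label and corrected-label scores side by side, with my edits and exclusions counted.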